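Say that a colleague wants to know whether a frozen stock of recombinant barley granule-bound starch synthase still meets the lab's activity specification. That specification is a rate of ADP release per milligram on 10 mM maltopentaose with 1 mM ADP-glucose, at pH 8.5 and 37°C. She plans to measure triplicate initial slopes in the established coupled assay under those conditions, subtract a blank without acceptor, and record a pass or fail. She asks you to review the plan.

Her plan is sound. The specification concerns total turnover on a single acceptor, and her assay measures exactly that. Every glucose transferred releases one ADP, whichever chain receives it.

Chain length becomes a concern with this enzyme when someone carries a result from one acceptor over to others, or asks whether the enzyme holds a chain between additions. In solution, its activity almost triples between seven and eight glucose units, and longer products spread into a tail. An ADP signal cannot say how those additions are shared among chains. Her pass or fail makes no claim about that, and both her measurement and the specification use maltopentaose at the same concentration.

She should subtract the blank from each initial slope, convert the result to micromoles of ADP per minute with the assay's usual factor, and divide by the milligrams of enzyme in the well. She can then average the three values and compare the mean with the specification. If it meets the requirement, she should mark the stock as fit for use.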